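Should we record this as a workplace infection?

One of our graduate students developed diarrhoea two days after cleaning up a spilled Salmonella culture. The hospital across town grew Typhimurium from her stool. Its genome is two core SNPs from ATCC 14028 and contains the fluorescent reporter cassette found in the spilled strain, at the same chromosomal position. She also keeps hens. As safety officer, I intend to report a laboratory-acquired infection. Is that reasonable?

Yes, report it that way.

A close match to ATCC 14028 is ambiguous when core-genome similarity is all you have. Descendants of that strain also occur in animals, food and water, and can be indistinguishable from freezer stocks by SNP distance. With an unmarked isolate, you would need to weigh exposures outside work, including the hens.

Here, however, the isolate carries your strain's reporter cassette at the same position. An engineered marker indicates laboratory origin, and this one ties the organism to a culture she was exposed to shortly before falling ill. Her stool was also cultured at a separate hospital, which would have no ordinary reason to hold your construct. The genome, handling history and timing all agree, so there is no need to sample the hens or trace her meals before filing.

Follow your usual incident procedure. Notify occupational health and the relevant authorities, preserve the isolate and the spill record, and ask whether anyone else present has been unwell. Then review the cleanup, protective equipment and handwashing arrangements, and correct whatever allowed the exposure.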